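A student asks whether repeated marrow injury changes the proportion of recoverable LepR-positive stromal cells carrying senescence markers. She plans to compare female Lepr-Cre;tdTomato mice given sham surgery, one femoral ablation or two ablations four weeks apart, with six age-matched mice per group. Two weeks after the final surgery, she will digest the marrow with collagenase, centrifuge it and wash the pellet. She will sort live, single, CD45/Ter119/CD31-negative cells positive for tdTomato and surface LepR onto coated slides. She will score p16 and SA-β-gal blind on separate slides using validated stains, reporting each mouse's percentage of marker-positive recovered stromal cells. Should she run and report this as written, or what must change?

The tdTomato label records past Cre activity, so it also marks descendants of LepR cells, including osteoblasts and adipocytes formed during repair. Used alone, it could make a change in cell identity look like a change in senescence. Requiring surface LepR largely removes that ambiguity. The reporter encodes no β-galactosidase, and CD45 exclusion removes macrophages that might carry both ingested red debris and high lysosomal enzyme activity.

Collagenase preparations contain other proteases that can trim surface proteins, but LepR staining after marrow digestion is routine and all groups receive the same treatment. Centrifugation discards floating adipocytes, which lie outside the stated population. Digestion and sorting may also lose large, fragile or firmly embedded cells. That would undermine a claim about all senescent cells in the marrow, whereas this question and its readout are both explicitly confined to recovered cells.

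The coated slides serve to hold the cells, with no expansion in culture to induce senescence or select for dividing cells. Separate slides prevent the SA-β-gal reaction from obscuring p16 staining. They cannot establish double positivity, and neither marker proves permanent arrest, but a percentage for each marker claims neither.

Surgery brings anaesthesia and wound inflammation along with marrow injury, and the sham group provides the reference for these. Age matching and a common two-week interval after the final operation keep age and recovery time comparable. Six mice per group may miss a small effect, but blind scoring with the mouse as the unit makes the comparison valid.

She should run and report the study as written, giving each mouse's percentage of recovered LepR-positive stromal cells positive for each marker. There is good reason for confidence that the design answers this question, and nothing needs to change.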